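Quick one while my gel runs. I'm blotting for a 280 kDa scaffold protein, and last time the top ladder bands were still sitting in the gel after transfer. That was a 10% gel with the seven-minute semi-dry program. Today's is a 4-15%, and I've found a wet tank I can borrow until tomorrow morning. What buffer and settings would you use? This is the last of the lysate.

Use 25 mM Tris, 192 mM glycine, 10% methanol and 0.05% SDS, and transfer at a constant 30 V for about 16 hours in the cold room with a stir bar. The lower methanol and added SDS help large proteins leave the gel, and your 4-15% will release them much better than the 10% did. Make the buffer now so it can chill, and don't adjust the pH.

Use 0.45 µm PVDF, wetted in methanol and then buffer. Nitrocellulose also works if that's what you have, but skip the methanol wetting. Run the gel until the 250 kDa marker is well clear of the wells, leave the top untrimmed and equilibrate for five to ten minutes. Roll out bubbles gently, since the 4% end tears easily, and put the membrane on the positive side. Without a cold room, pack the tank in ice in an insulated box. Before leaving, check that current is flowing and the timer won't cut out.

In the morning, check that the top markers have transferred and stain with Ponceau before blocking. Keep the gel in transfer buffer until you've seen the result. If the big bands are still in it, transfer onto a fresh membrane at 100 V for another hour or two on ice and probe both. Save any Coomassie staining for last, because it fixes the protein in the gel.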